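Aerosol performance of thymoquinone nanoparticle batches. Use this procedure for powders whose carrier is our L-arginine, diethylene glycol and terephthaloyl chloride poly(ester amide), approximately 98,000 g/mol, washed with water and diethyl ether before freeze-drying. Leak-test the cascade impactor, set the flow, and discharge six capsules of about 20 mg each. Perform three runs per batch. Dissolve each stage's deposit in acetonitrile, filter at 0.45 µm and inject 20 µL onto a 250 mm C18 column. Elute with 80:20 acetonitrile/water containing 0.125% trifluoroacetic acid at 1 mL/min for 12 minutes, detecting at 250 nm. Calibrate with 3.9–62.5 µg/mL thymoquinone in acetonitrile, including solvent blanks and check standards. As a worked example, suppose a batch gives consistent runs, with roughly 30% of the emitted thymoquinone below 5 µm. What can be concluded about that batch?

The batch has a reproducible fine particle fraction of about 30% of the emitted dose, under the device and flow conditions tested. Roughly three tenths of the thymoquinone leaving the inhaler is carried in particles aerodynamically small enough to have a good chance of reaching the lungs. This is a moderate performance, within the range usual for dry powder inhalers. The remaining 70% is in larger particles or agglomerates that would mostly deposit in the mouth and throat.

The result depends on the HPLC peak representing thymoquinone, which deserves a moment's thought because the carrier's terephthaloyl groups also absorb near 250 nm. To interfere, carrier material would have to dissolve, pass the filter and elute with the drug. A polar polymer of about 98,000 g/mol should dissolve poorly in acetonitrile, and the water and ether washes remove most small residues. Any remaining terephthalic acid or arginine-containing fragments should run near the solvent front in 80% acetonitrile, ahead of the retained thymoquinone. In addition, the fine particle fraction is a ratio. Drug and carrier travel together in the same powder, so any proportional contribution from the carrier would appear in both the fine deposit and the total, and would largely cancel. The carrier therefore gives no reason to doubt the figure.

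Calculate the fraction by interpolating the cumulative drug mass at 5 µm, using the stage cut-offs for the measured flow, and dividing by all drug recovered beyond the inhaler, including the induction port and any preseparator. The size describes the airborne powder, which consists of clusters of nanoparticles.

Record the batch as having a fine particle fraction of approximately 30%, with the mean and standard deviation of the three runs. Give the emitted dose and fine particle dose per capsule alongside it, and use these values to compare batches tested under the same conditions.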